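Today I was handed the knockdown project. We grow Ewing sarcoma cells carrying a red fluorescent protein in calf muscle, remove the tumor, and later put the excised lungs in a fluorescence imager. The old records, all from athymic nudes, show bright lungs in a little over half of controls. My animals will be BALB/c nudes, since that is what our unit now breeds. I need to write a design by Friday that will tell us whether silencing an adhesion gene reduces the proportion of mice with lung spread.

My first thought is to shave a little off the old rate and order extra mice. But that rate is two things multiplied together: how often mice have metastases, and how often the imager sees them. Fluorescence, like luminescence, needs enough cells to rise above background. The new host could have metastases just as often, yet keep them all too small to see. Both arms would then read zero however many mice I bought.

So I will make histology the primary endpoint now. I will provisionally assume that 50–60% of controls have deposits and that hardly any will show on the imager.

First I need a pilot of about ten untreated mice, with athymic nudes alongside if I can get them. I will resect everything at 0.8–1 cm³ and log the days to surgery. Slower primaries would warn me of smaller metastases, and I cannot count on waiting longer to recover the signal.

Every lung gets imaged and then fixed, however clean it looks. On evenly spaced H&E sections I will record presence, number of foci and lesion size separately, settling doubtful foci with a human tumor marker. The share of histology-positive lungs that fluoresced gives me the imager's sensitivity. I will also recut negative blocks and tighten the spacing if more foci turn up.

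For histological incidences a and b, averaging m, the number per arm for 80% power at two-sided 5% significance is:

n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)².

If silencing halves 60% to 30%, I need about 42 evaluable mice per arm.

I should note in the design that the evidence for this host effect is narrow, comes from luminescence, and is mixed across labs. My pilot is the check. If fluorescence matches the slides in these mice, I can use it.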